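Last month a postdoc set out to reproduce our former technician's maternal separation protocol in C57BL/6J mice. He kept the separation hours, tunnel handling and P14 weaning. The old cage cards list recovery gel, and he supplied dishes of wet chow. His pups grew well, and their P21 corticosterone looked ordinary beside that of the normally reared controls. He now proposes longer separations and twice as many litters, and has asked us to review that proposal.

Neither change addresses the likeliest explanation. Ordinary corticosterone and good growth are expected on wet complete chow, and they do not show that separation was performed badly. Recovery gel that is low in protein and lacks vitamins tends to stunt growth and raise corticosterone. The technician's effect may thus have been partly nutritional, and extra litters cannot reveal a rise that the diet has removed.

He should retrieve the original composition sheet and establish the amount, feeding window and whether chow was available. A true replication must match all of these, since even adding chow to gel weakens the effect. It also needs humane endpoints for poor growth and should be reported as combined separation and nutritional stress.

Because the diet evidence is thin and identifies no single nutrient, he should first run several litters on each food alongside normally reared controls. Unseparated pups weaned early onto the same foods would show what daily separation adds. If his interest is separation in well-fed animals, he should retain chow and consider measuring behavior or stress reactivity.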